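An alteration aimed at one function often damages another, and the first then looks more important than it is.

Mutations that prevent HIV integrase from gripping RNA also break its contact with the host protein INI1, since both use one surface. Faulty maturation of the virus therefore cannot be pinned on RNA alone.

Likewise, changing a membrane protease's catalytic aspartates can abolish its ability to raise a partner's abundance. Cutting seems necessary, but those residues also help to bind and shelter the uncut partner.

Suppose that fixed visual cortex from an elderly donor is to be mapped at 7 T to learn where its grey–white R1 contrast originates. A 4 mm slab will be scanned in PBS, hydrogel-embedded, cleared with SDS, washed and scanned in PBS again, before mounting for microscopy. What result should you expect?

Once more, a single treatment has two consequences that the readout merges.

| Alteration | Intended loss | Accompanying change |
|---|---|---|
| Integrase mutation | RNA binding | INI1 binding lost |
| Protease mutation | Cleavage | Protection lost |
| SDS clearing | Lipids | Volume up to tripled |

Expect almost no contrast, probably in part because swelling dilutes what remains.

This will not mean that lipids supplied nearly all of it. Soak the slab in 47.5% thiodiethanol until volume and rates are steady, confirm that it is near its starting size, and scan again before staining. Limited evidence predicts a partial recovery. Report 1 − (contrast after/contrast before) for both media, noting that the solvent also influences relaxation.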